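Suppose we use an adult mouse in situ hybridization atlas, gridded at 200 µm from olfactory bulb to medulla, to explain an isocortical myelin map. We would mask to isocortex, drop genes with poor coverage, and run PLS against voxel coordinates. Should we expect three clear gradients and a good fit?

**Best answer:** Your mask removes the surroundings before the model learns its axes. Where a fairly even region sits along a longer trend, those surroundings can be the best guide to the trend's direction.

This probably explains why human cortex-only gradients account less well for myelination, though the evidence is one atlas. I suspect that your mask will likewise weaken the fit and understate expression's link to myelin, but that needs testing in mice. Separately, don't count on three gradients, as the third human one isn't evident in mice.

Fit the PLS on voxels from the whole brain, and apply the isocortex mask only when projecting scores. Normalize across structures together, use standardized (|x|, y, z) with x measured from the midline, and cross-validate the component count. Then run your masked version on the same genes and bootstrap the R² difference over cortical areas. If the advantage transfers, the whole-brain gradients should explain more of the myelin map.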